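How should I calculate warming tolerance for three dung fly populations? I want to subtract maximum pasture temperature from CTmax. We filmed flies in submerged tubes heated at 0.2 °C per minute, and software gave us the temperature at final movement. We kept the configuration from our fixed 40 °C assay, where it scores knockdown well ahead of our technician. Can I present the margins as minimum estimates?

No, your margins are more likely too wide. At fixed temperature, your software probably misses faint final twitches. During a long ramp, bubbles or debris may exceed that same noise threshold, and a single false detection after coma can outweigh all the missed twitches. Multiply the delay by the ramp rate to get the error: fifteen minutes would give your flies 3 °C of safety that they do not have.

Before subtracting pasture temperatures, do the following.

1. Film dead flies through a complete ramp and find their maximum signal in 15-second bins.
2. Subtract that from your binned activity, replacing negatives with zero, and find the last positive bin.
3. Watch any endpoint that falls long after activity collapses.
4. Score some ramp videos from every population by eye. Test whether automated minus manual CTmax differs from zero or among populations.

The last step matters most, because evidence for the upward bias is narrow and no universal correction exists. Population rankings in CTmax may survive, but every degree of error passes straight into your margins.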